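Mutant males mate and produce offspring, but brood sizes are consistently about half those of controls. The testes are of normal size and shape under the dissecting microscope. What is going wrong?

My best bet is that they make fewer functional sperm, often through partial failure of individualization, which leaves the testis looking normal. Brood size alone can't establish that, though. Assuming these are flies, I'd consider these causes in order:

1. Sperm production is reduced. Hold males away from females for three days, then look for thin seminal vesicles, scattered actin cones with phalloidin, and uneven round spermatid nuclei by phase contrast, which indicate meiotic errors.
2. Sperm move, transfer or store poorly. Check motility, then examine female storage organs a few hours and five days after one observed mating. Broods that fall off early suggest a storage or seminal fluid problem.
3. Eggs are fertilized but die. Stain early embryos with DAPI. A consistent half is also typical of a heterozygous translocation, or of losing one offspring class, so check sex ratios and markers.
4. The genetic background is responsible. Test the allele over a deficiency or with a rescue construct, and backcross if the defect doesn't track with the gene.

Start by crossing 15 to 20 single males per genotype to wild-type virgins and counting eggs, hatched eggs and adults, while dissecting their brothers. Fewer eggs suggests seminal fluid or mating problems, poor hatching means failed fertilization or embryo death, and normal hatching with fewer adults means later lethality.

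Normal cones don't rule out the first cause, because they can travel without enclosing spermatids. If the deficit remains unexplained, compare mature mutant and control cysts by electron microscopy, scoring membrane enclosure and cytoplasm removal separately.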